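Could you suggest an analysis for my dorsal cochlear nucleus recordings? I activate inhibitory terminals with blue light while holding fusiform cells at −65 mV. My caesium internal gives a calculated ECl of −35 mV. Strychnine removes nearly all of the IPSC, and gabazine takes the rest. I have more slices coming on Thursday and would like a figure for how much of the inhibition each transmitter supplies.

GABA-A and glycine IPSCs in one dialysed cell can reverse 10–15 mV apart, and up to about 30 mV below calculated ECl. At −65 mV, substantial GABA conductance could therefore pass almost no current.

On Thursday, evoke IPSCs from −105 to +15 mV in every cell, before and during strychnine. Correct voltages for junction potential and series resistance. The strychnine curve is GABA, and control minus strychnine is glycine. Take both slopes at −60 mV and report g_GABA/(g_GABA + g_gly). Labs disagree about these offsets, so check where your own curves cross zero.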